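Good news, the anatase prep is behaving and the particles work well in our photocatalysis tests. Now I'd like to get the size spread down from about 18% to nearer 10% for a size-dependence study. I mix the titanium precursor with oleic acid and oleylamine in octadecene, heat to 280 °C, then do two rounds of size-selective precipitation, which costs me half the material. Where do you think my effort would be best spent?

I'd put the effort into separating nucleation from growth, using seeded growth with slow precursor addition. Heating everything together probably lets nucleation drag on, and precipitation is an expensive way to repair that.

1. Take aliquots from one normal run at 250 °C and after 0, 10, 30 and 60 minutes at 280 °C, measuring about 300 particles each by TEM. If the spread starts narrow and widens, ripening is responsible, and stopping earlier may be all you need.
2. If it is broad from the start, heat just 10 to 20% of the precursor to 280 °C and hold for ten minutes to form seeds. Add the rest, in the same degassed ligand mixture, by syringe pump over 30 to 60 minutes.
3. If new small particles appear, halve the feed rate. Keep the ramp, drying time and oleylamine lot fixed, since water and ligand impurities affect nucleation.

Withdrawing portions during the feed gives you a size series from one batch. Doubling the diameter takes eight times the material, so plan the feed accordingly.

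If you stall around 12 to 13%, one gentle precipitation, adding ethanol dropwise until just cloudy, may get you there with much less loss. Check shape across the series and strip the ligands identically, because facets and residual oleate can both masquerade as a size effect.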